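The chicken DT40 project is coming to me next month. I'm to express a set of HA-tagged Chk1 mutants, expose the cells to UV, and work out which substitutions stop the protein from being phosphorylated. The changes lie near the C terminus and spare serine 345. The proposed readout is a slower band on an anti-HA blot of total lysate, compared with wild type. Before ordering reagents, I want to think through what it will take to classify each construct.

A clear UV-induced shift will be easy to interpret. An unchanged band is harder, because a shifting wild type proves only that I can detect wild type's response. In fission yeast, multicopy Chk1-D469G looks unshifted in whole-cell extract after UV, yet phospho-S345 is there when the protein is immunoprecipitated. Extending that to chicken cells is my own extrapolation, but a false negative would send us after the wrong residue, so I'll budget for the retest.

First, I'll establish a UV dose and harvest time that give a strong wild-type response. I'll need a tagged S345A construct and a phospho-S345 antibody that recognizes chicken Chk1.

Second, I'll run the direct blots with and without UV and accept the mutants that clearly shift.

Third, I'll scale up the rest, plus wild type and S345A, aiming for 10 mg of protein from each untreated and irradiated culture. This will be the biggest demand on cells and time. All lysis buffer gets phosphatase inhibitors.

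Fourth, I'll take the yeast recipe as my starting point. That means rotating 10 mg with 100 µL of F7 anti-HA in 500 µL for an hour at 4°C, then adding 50 µL of protein A beads for a second cold hour. After three washes in lysis buffer, I'll boil the beads for five minutes in 120 µL of 2× Laemmli buffer.

Fifth, I'll load 55 µL on each of two 8% gels. One blot gets the phospho-antibody at its recommended dilution, and the other gets Y11 anti-HA at 1:1000.

Finally, I'll count any reproducible damage-induced band missing from S345A as phosphorylation, however slight. Bad recovery or failed controls will mean repeating. A blank can't exclude trace phosphorylation or other sites, so with comparable recovery and a strong wild-type signal, my entry will read "no detectable S345 phosphorylation."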